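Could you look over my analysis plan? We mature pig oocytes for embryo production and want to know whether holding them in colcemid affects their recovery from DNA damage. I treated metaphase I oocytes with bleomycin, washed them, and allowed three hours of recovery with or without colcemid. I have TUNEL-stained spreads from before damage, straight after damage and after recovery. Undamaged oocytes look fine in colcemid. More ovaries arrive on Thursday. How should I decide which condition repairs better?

The usual approach is to pick the group with the least TUNEL remaining, but that assumes breaks are equally easy to label in both. In mouse oocytes, damaged bivalents recovering in nocodazole become disorganised, and TUNEL can fall below that of repairing controls while damage persists. The labelling enzyme probably cannot reach the breaks, although that is an inference. For pig oocytes in colcemid, treat this as a possibility to test.

Your normal-looking undamaged oocytes do not settle it, because the disorganisation needs both damage and spindle loss. Strong staining straight after bleomycin would not settle it either. The oocytes to examine are those that were damaged and then recovered in colcemid.

1. Today, score the fraction of cruciform bivalents in your existing spreads. Distrust intensity comparisons between groups whose structure differs.
2. From Thursday's batch, collect undamaged, freshly damaged and recovered oocytes, each with and without colcemid. Repeat TUNEL and shape scoring, record the fraction with normal SMC3 and SMC4 axes, and reserve oocytes from all six groups.
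3. Run alkaline comets on the reserved oocytes, since lysis removes the dependence on enzyme access. These also detect single-strand lesions, so add neutral comets for claims about double-strand breaks.
4. For each assay and replicate, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged).
5. Measure the chromosome-to-pole ratio of phosphorylated MDC1, if your antibody works in pig. In mouse, nocodazole impairs its rise after damage. Consider a taxol arm too, since stabilised microtubules reduce structural disruption there.

Call a condition better only if the comets agree. Dim TUNEL with persistent tails and disorganised bivalents means damage is going undetected. If structure is preserved and the assays match, you can keep using TUNEL.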